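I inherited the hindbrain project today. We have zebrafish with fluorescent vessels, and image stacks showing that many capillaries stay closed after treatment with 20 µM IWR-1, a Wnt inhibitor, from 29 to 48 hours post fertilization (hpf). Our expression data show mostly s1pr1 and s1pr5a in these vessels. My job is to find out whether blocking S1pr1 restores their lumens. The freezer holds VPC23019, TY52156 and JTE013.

The natural first move is VPC23019 at about 1 µM, since its datasheet lists S1PR1. But that describes mammalian receptors. In fish water the working dose is 50 µM, at which it seems to block S1pr1, S1pr2, S1pr3a and S1pr5a. I couldn't separate my two candidates, and I can't assume dilution would help.

My better candidate is 100 µM TY52156, which appears selective for fish S1pr1 despite its S1PR3 label. I won't use JTE013 to exclude S1pr2, since 50 µM doesn't rescue that receptor's overexpression.

The evidence is thin, so I'll check first. I'll inject separate one-cell batches with mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg), adjusting until the defects are reproducible. Each batch gets drug or vehicle from 5.5 to 24 hpf. I want the affected fraction to drop only with s1pr1.

Then I'll combine the validated drug with IWR-1 and count open capillaries. Normal vessels with antagonist alone won't worry me, as that is expected. Transient s1pr1 knockout should partly reproduce any rescue.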